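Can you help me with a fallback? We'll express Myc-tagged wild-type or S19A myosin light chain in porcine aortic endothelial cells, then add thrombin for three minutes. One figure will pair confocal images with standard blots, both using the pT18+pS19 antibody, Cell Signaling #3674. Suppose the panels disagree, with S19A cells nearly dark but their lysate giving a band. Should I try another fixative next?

You're expecting one reagent to select the same thing across both a mutation and a change of assay. Selectivity covers only the alternatives that someone examined, and anything else detected gets the intended target's name. Think of the GFAP-CreER mouse, built to delete genes in glia: it also acts in rare skin vessel cells, missed when people stain only for expected cell types.

Your extra target is S19A phosphorylated at T18 alone. This antibody detects it on blots, probably because it relies chiefly on pT18, but barely stains S19A cells. The band could be misread as showing two phosphates, and the dark images as showing none.

Leave the fixative, and add T18A and T18A/S19A, expecting both to be blank on the blot. Run all four constructs on 10% gels with 30 μM Phos-tag and 60 μM MnCl2, probing with #3674 and for total light chain. Check that the S19A signal lies at the mono-phosphorylated position. Validate staining separately with the same constructs, and don't cite dark cells as evidence that T18 is unphosphorylated.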